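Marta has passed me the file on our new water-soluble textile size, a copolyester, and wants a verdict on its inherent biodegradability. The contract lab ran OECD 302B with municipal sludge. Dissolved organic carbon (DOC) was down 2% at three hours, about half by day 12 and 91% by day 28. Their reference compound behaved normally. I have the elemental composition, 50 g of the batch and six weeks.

All I know so far is that carbon left the water. The three-hour sample clears the intact polymer of rapid sorption, but pieces cleaved off later could cling to sludge or glass and draw the same curve. My interim wording will be: "DOC removal was 91% after 28 days. Biodegradation was not distinguished from sorption and may be substantially lower."

I need oxygen uptake alongside DOC, from the very same bottles.

1. I'll aerate fresh sludge overnight and wash it. The range is 100–500 mg/L solids at 2.5–4 mg per mg test carbon, so I'll take 110 mg/L solids and 35 mg/L carbon.
2. I'll set up replicate sealed bottles with pressure sensors and sodium hydroxide CO₂ traps, including blanks, reference controls and toxicity controls.
3. The headspace must cover the dose's full oxygen demand plus about 1–1.3 mg O₂ per mg solids, an allowance I'll confirm from the blanks.
4. I'll incubate for 28 days in darkness at a constant 22 °C, measuring DOC at the start and end.
5. Oxygen consumed in grams is 32ΔPV/(8.314T), with pressure drop in pascals, headspace in cubic metres and temperature in kelvin.
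6. Percentage biodegradation is 100 × (test uptake − blank uptake)/theoretical oxygen demand of the dose.
7. I'll accept the run if the reference reaches 60% within 14 days, blanks use at most 150 mg O₂/L, replicate relative standard deviation is at most 20%, and final pH is 6.0–8.5. High blanks mean repeating at lower loading.

My verdict will rest on oxygen, with 60% as the pass level. Biomass formation explains a shortfall of some 10–20 points against DOC. If oxygen fails and the gap is far wider, I'll test suspect monomers and analyse the residues.

Marta should also hear that this modified test is not standardized, and that a pass cannot prove every constituent degrades.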